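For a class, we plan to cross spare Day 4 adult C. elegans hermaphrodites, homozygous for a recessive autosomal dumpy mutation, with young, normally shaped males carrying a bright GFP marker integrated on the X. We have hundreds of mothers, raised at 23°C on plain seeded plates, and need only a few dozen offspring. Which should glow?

Leftover self-progeny won't confuse the scoring, because they will be dumpy.

What catches my eye is that you are breeding from animals past their prime, which limits offspring and can lose whatever a particular parent carries. In a screen, where each old mother may be irreplaceable, I would combine young males with an earlier pulse of FUdR, 25 µM from 48 to 72 hours after egg preparation, since this can increase Day 4 progeny.

Your untreated mothers may well give fewer offspring, but brood size cannot change who inherits the father's X. Daughters receive it, while sons get their only X from the mother. Among the non-dumpy offspring, expect green hermaphrodites and dark males. Set up the cross on plain plates as planned.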